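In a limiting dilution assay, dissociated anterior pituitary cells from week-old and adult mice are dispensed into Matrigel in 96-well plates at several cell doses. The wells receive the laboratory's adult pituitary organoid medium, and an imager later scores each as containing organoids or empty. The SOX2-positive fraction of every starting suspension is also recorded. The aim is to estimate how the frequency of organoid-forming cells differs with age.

Let s be the SOX2-positive fraction and p the probability that such a cell forms an organoid in the medium supplied. If cells act independently, a well receiving n cells stays empty with probability exp(−nf), where f = s × p. The measured age ratio is therefore:

R = (s_pup ÷ s_adult) × (p_pup ÷ p_adult).

A shared medium cancels from R only if it scales p equally at both ages. Factor-rich adult medium instead multiplies neonatal p by some k far below one, relative to a reduced medium, while adult p barely changes. Hence:

R_complete ≈ k × R_reduced.

An advantage of tens of times can thus approach a tie, however many wells are scored. One medium cannot separate k from the age effect, which leads to this procedure.

1. Formulate reduced medium by adding the usual amounts of RSPO1, EGF, SB202190 and cholera toxin to supplemented serum-free DMEM/F12. Exclude FGF2, FGF8, FGF10, SHH, IGF-1, noggin, A83-01 and nicotinamide.
2. Plate every suspension's dilution series in both media, with no fewer than three independent preparations per age. Feed and score them together, without passaging.
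3. Fit f from −ln(empty fraction) = nf, using binomial likelihood across doses.
4. Calculate R in each medium, treating R_reduced as the main estimate. Test the age-by-medium interaction on log f, allowing for shared preparations.
5. Confirm that reduced medium raises neonatal f and preserves adult f, because a shrinking denominator also enlarges R. Check the organoids for SOX2 and the absence of pituitary hormones.
6. Report f and f ÷ s, since stem cells are roughly three to four times more common in neonates.

The biological premise has limited support, so cross-check it in ordinary 10,000-cell domes. Should it fail, withdraw factors singly, noting increases and decreases against complete medium. Retain those whose withdrawal lowers yield, and test them together at both ages to catch redundancy.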